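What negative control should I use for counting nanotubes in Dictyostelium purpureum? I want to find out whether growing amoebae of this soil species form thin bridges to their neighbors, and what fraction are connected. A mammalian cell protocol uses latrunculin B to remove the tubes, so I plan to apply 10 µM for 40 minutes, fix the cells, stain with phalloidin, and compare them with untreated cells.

A nanotube count is a snapshot of connections that have formed and not yet broken, filtered by what your preparation preserves and reveals. An actin drug need not lower it.

Latrunculin B usually does suppress tubes in mammalian cells. In vegetative, LifeAct-expressing D. discoideum AX2 in HL5 at 22 °C, however, 10 µM makes them over ten times as common, and most of that rise disappears within 30 minutes of washout. Slower cells might break fewer connections, but the cause is unsettled. In those same cells, 50 µM cytochalasin D leaves no detectable tubes, even with latrunculin present.

Neither effect is established for your species, so test both drugs before trusting either.

1. Divide growing cells among vehicle, 10 µM latrunculin B, 50 µM cytochalasin D, and the two together. Match DMSO and cell density, and treat for your 40 minutes.
2. Drop the fixation and phalloidin. Fixing damages tubes, and an F-actin stain ties their visibility to the very thing you are disrupting. Image live cells in brightfield or immediately after membrane staining.
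3. Record tubes per hundred cells and the fraction of cells connected in each dish.
4. If latrunculin raises the count, concentrate on whether adding cytochalasin abolishes those tubes. Untreated AX2 has only about one tube per hundred cells. If yours is similar, an empty cytochalasin-only dish says little.
5. Wash out the drugs and see whether the amoebae regain their shape and crawl again. Even in AX2, it isn't clear that cells stay healthy at this cytochalasin dose.

If latrunculin itself clearly removes tubes and the cells recover, it may suit your species. If tubes persist or increase with it, vanish in both cytochalasin conditions, and the cells recover, choose cytochalasin D. Should tubes withstand cytochalasin or the cells fail to recover, change the dose or inhibitor and repeat the comparison.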